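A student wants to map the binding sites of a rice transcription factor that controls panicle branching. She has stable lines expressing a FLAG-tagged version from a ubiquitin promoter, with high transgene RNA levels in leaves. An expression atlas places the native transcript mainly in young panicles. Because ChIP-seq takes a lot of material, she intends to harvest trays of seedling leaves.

**1. What must she establish before preparing chromatin?**

She must show that her material contains the protein. A constitutively transcribed factor can be degraded in leaves yet accumulate where its own gene is most active, leaving leaf ChIP with only background. She should blot young panicles beside leaves, including nontransgenic counterparts and a positive control, and harvest the tissue with a reliable band.

**2. How should she investigate an empty leaf lane?**

She should give living leaf protoplasts from that line either 50 µM MG132 or DMSO and blot samples taken at zero, two and four hours. Signal that depends on MG132 implicates the proteasome. Harsher lysis cannot recover protein destroyed before harvest.

**3. Are panicles certain to work?**

No, native expression is only a first guide. It suits wheat PLATZ1, which accumulates in shoot apices with their nodes and in young stems, but its generality is uncertain, so her own blot decides. She should also test whether the fusion complements a mutant, since a detectable tagged protein may have reduced activity.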